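Magnetic-bead extraction is meant to turn cat faeces into DNA fit for parasite testing. Yet it can also deliver substances that slow PCR, so an infected animal tests negative. A solvent wash beforehand reduces the trouble, and control DNA added to each extract reveals how much remains.

Desalting is similarly meant to ready peptides for mass spectrometry. The routine C18 method can leave fewer identified, probably in part because it passes along detergents and polymers that interfere with ionization. A different cleanup can restore signal. In either field, a target can be present in a purified sample and still go unseen.

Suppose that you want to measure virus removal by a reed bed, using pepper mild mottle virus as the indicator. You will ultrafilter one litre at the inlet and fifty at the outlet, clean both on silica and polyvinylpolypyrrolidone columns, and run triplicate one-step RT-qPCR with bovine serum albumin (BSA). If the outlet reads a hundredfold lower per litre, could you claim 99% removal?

Your ratio compares samples with different backgrounds, concentrated to different degrees. When background material dampens detection unequally, the error does not cancel. Humic substances take the place of the faecal inhibitors and detergents, and the outlet extract gathers them from fifty times as much water, after passage through decaying plants. It may well read disproportionately low, crediting the bed with removal that never happened.

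Unlike the peptide workers, you can begin without changing your cleanup. BSA alone may leave the remaining inhibition almost untouched, so we advise adding T4 gene 32 protein at 25 ng/µL, with BSA at 400 ng/µL, throughout the plate. Gains of five to eight cycles are possible, but not every laboratory sees a benefit. Check by spiking target RNA, well above native levels, into both extracts and water, with and without it. Dilute or repurify until delays are within two cycles before calculating removal.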